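Anyone transforming Bacillus subtilis would assume that a PCR band for the plasmid backbone comes from the plasmid. Yet the production strain WB800 has old vector DNA in its chromosome, so even untransformed cells can test positive. Part of the stock's history gets counted as an outcome of the experiment.

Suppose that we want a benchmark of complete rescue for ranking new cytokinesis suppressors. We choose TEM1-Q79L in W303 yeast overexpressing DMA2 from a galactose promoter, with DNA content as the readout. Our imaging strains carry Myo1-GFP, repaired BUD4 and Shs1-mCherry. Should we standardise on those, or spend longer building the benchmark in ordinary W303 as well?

Here too, a host is being treated as neutral, although whatever it carries enters every measurement. The counterpart of the vector remnant is BUD4, truncated in W303 and repaired to stabilise split septin rings for filming. Unlike changing Bacillus hosts, however, tidying this stock doesn't remove the problem. For unknown reasons, TEM1-Q79L restores septin clearance and proliferation with either allele, but restores division by flow cytometry only with the truncation. The repaired benchmark would fail its own test, and other suppressors might be underrated.

Take the longer route. Build control, defect, suppressor and defect-plus-suppressor strains with each BUD4 allele, and run cytometry and spot assays on all eight. Film the repaired four, plus the truncated defect and suppressed strains. Score clearance, ring constriction, division and growth separately, and rank each new suppressor within each background.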